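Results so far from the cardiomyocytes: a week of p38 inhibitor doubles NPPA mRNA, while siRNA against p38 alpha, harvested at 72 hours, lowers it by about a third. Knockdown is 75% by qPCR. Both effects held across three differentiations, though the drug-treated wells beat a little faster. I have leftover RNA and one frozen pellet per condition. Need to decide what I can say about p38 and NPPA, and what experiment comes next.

I can say that prolonged inhibitor treatment raises NPPA and short, partial p38 alpha knockdown lowers it. I can't yet say that p38 represses NPPA, because the experiments differ in both duration and target, and I haven't shown that p38 is still inhibited at day seven.

My best bet is timing: p38 alpha supports NPPA initially, while a week of inhibition brings compensatory ERK or calcineurin signalling, or possibly recovery of p38 activity itself. Next come p38 beta inhibition or off-target drug effects, then faster beating, which can itself raise NPPA. The siRNA could also be off target.

I'll first run the leftover RNA for NPPB, RCAN1 and TNNT2 against two reference genes. Higher NPPB and RCAN1 would suggest a broader stress response, while shifted TNNT2 would suggest altered cell composition or maturity. Each pellet gets one lysis with phosphatase inhibitors, then blots for p38 alpha, phospho-HSP27 and phospho-ERK. Phospho-p38 is a poor check, since it can rise under inhibition.

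Next I'll compare drug and siRNA at 24 hours, 72 hours and seven days across three differentiations, repeating the transfection on day four and recording beat rate. I'll add a four-hour drug harvest and blot phospho-HSP27 at every point, taking the direction of regulation from the earliest samples where it is clearly low. I'll include matched controls, a second siRNA and an unrelated inhibitor such as BIRB 796.

An early fall and late rise in NPPA would support adaptation, even if phospho-HSP27 stays low. If only my original drug raises NPPA, it's probably off target. If both drugs do but knockdown never does, I'll try combined alpha and beta knockdown, then matched pacing.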